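A protein cut partway through one region can give a normal band on a blot and still be inactive, while a version missing the whole region regains some activity. The stump possibly misfolds or inhibits the rest, making a dispensable region look essential.

Talin, a protein that folds back on itself, offers a related surprise. Deleting a proven binding domain can increase the amount of partner it captures, possibly by exposing other sites. In both cases, a poor performer contains a more capable piece.

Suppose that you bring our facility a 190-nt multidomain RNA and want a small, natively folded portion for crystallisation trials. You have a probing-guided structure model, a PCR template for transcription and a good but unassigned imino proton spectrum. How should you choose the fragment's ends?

Any choice means judging a core with some of its surroundings attached, and those surroundings can conceal what it does alone. Here the equivalent of the protein stump is one strand of a cut helix, which probably mispairs. A bad spectrum could therefore persuade you to abandon the very region holding your best construct. Nor can you simply cut cleanly around a domain, because your model may misplace its helices.

We advise letting spectra set the ends. Native folding can disappear and return as RNA gets shorter, and on the limited evidence available, one or two terminal nucleotides can decide it. Record a full-length reference in 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K. Under identical conditions, run a ladder shortened from both ends in 10-nt steps, then asymmetric fragments extending past the failures. If one has extra peaks and its shorter neighbour lacks core peaks, scan between them in single nucleotides, even though both fail. Take the shortest with all core signals and no new ones, and confirm it by imino NOESY.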